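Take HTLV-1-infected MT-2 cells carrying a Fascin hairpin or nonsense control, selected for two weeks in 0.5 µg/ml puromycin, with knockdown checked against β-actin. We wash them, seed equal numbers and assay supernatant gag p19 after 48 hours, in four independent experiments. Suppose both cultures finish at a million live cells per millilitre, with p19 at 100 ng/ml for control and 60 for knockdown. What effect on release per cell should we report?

The obvious reading is that Fascin knockdown lowers release per cell by 40%. Each millilitre holds a million live cells, so the control has released 100 ng of p19 per million cells and the knockdown 60 ng. That is 0.10 against 0.06 pg per cell present at harvest, accumulated over 48 hours. Because we washed the cells first, virus left from earlier culture contributes little.

We might wonder whether the hairpin is killing cells, so that the knockdown culture releases less simply because it has fewer producers. For that to explain the result, it would need to average about 40% fewer live cells over the collection period. Yet we seeded equal numbers and finished with equal live numbers. The knockdown culture would have had to collapse and then catch up exactly within two days, which is implausible for a line that has already carried the hairpin through two weeks of selection. Any acute deaths from introducing the construct are long past, and the control has been through the same puromycin treatment. Nor would modest extra cell turnover readily explain the drop, since dying cells tend to spill Gag into the medium, which would narrow the gap.

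The matching counts also mean that dividing by the final cell number or by the average over the 48 hours gives essentially the same ratio, so there is no correction for cell loss to make.

The straightforward reading holds. We report that Fascin knockdown reduces p19 release per live cell by about 40%, to 0.6 times the nonsense control, and we give the four paired ratios with their mean and confidence interval, alongside the live-cell counts and the knockdown blot.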